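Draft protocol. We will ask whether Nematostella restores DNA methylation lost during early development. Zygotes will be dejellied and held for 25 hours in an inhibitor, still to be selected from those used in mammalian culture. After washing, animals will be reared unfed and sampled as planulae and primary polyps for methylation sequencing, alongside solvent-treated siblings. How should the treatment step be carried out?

Comments. Contaminating DNA from food would ordinarily be a concern, but these animals are never fed. More consequential is the shortlist, which rests on performance in distantly related cells. Inhibitors sold for the same purpose need not be interchangeable elsewhere, because each organism sets its own limits on what they achieve and what harm they do.

A recovery experiment needs a known initial loss and animals that live long enough to reverse it. A toxic, weakly active compound provides neither. Survivors with nearly normal methylation could be reported as having restored marks that they never lost.

The customary cytidine analogs are undependable in invertebrate embryos. In Nematostella, decitabine, 5-azacytidine and even 10 µM zebularine are highly toxic for a modest return. By contrast, the non-nucleoside GSK-3484862 lowers methylation to about a sixth of normal with no visible defects. Since results vary among laboratories for unknown reasons, confirm the choice locally:

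1. Split at least three crosses among 5 µM GSK-3484862, a zebularine series for comparison, and matched solvent controls.
2. Score cleavage, gastrulation and survival.
3. At 25 hours, measure methylation by shallow enzymatic methyl sequencing with conversion controls, dividing methylated CpG calls by all CpG calls.
4. Adopt the lowest dose that reproducibly lowers methylation and preserves the body plan.
5. Size the time course from the observed loss, and add a sample at washout to confirm it.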